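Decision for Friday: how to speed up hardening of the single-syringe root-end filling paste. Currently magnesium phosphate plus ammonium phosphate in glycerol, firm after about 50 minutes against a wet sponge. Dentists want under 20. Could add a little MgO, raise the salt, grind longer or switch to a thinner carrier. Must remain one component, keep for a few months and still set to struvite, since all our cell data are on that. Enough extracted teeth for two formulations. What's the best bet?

I'd add a little MgO. It reacts with ammonium phosphate much faster than magnesium phosphate does and should still give struvite. Start with 2, 5 and 8% of the powder weight, using a dry, moderately reactive grade, and take the lowest dose that gets under 20 minutes.

Make your second formulation the same paste with about a quarter of the glycerol replaced by propylene glycol. A thinner carrier should help if water entry is limiting, which shows up as a hard skin over a soft core, although it may separate in storage. Extra salt tends to add porosity and ammonium release. Avoid longer grinding: it stiffens a glycerol paste and can replace most of your struvite with the monohydrate, dittmarite, probably because fine powder restricts water entry.

Before Friday, screen in 3 mm deep moulds against the wet sponge at 37 °C, with your current paste as the control. Cut them open at 20 minutes, confirm struvite rather than dittmarite by XRD at 24 hours, and spend teeth only on the best two.

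Shelf life is the main risk with MgO, so use anhydrous carriers and seal the syringes in foil with desiccant. Put some at 40 °C and room temperature now, checking weekly for stiffening, swelling or ammonia. If they deteriorate, try a harder-burned MgO. Plan one bridging cytotoxicity test too, since pH and carrier can affect cells even when the mineral is unchanged.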